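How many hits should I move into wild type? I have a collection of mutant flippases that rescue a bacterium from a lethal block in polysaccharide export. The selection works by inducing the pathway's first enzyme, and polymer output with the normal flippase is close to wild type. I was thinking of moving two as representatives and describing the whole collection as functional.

Move them all, because hits selected with inducible pathway entry often fail at native expression. Nearly matching outputs with a good flippase do not show that a poor one will survive both settings, and two alleles cannot speak for the others.

Use a host whose first enzyme is natively regulated. Replace its flippase coding sequence with each hit while an induced second copy protects the cells. Withdraw inducer and compare plating efficiency and colony size against native and unmutated foreign controls. Count a hit only if growth and polymer persist after deleting that protective copy.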